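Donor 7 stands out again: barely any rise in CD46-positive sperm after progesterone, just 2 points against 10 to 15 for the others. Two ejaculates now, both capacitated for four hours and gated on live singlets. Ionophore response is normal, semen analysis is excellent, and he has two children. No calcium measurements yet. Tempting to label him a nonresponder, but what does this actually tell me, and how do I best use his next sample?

He has a reproducibly low progesterone response under your conditions, but I wouldn't call him a nonresponder yet. The ionophore result shows that exocytosis and CD46 detection work, but it bypasses normal calcium entry and much of the need for capacitation. Nothing here suggests a fertility problem.

Most likely he capacitates on a different schedule. Alternatively, his responsive cells react early or die and leave the live gate, so check his existing files for high baseline CD46 or falling viability. A CatSper signalling defect is much less likely in a father of two.

Split the next sample across 2, 4, 6 and about 20 hours of capacitation, alongside a known responder with similar abstinence and processing. At each point, run duplicate vehicle and progesterone tubes (your usual dose, plus 10 µM if different), with ionophore at four hours. Save an aliquot for Fluo-4, recording a baseline before adding progesterone and finally ionomycin. The peak comes within seconds, so keep the acquisition gap short.

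A CD46 response at another time point means different kinetics. Normal calcium without a CD46 rise points to capacitation or downstream signalling, making tyrosine phosphorylation the next check. Only a repeatedly absent calcium response would send me after CatSper. If cells are limited, prioritise calcium and four hours versus overnight.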